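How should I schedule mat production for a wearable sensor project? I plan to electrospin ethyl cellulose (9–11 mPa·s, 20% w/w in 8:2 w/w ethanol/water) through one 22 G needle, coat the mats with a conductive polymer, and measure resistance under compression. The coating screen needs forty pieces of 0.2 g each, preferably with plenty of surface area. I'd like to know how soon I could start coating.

This solution spins continuously at 150 mL/h in short runs, even though its jet can be erratic at 10–30 mL/h. That changes your schedule, because 8 g is roughly two 10-minute runs, compared with over 40 hours at a conventional 1 mL/h.

Settle the feed before optimizing the coating, since it changes the substrate. Fast feeding gives porous fibers with almost three times the surface area, but they are thicker, at about 6 μm, and somewhat weaker. Check that a coated piece survives your compression cycle.

Spin downward across 20 cm at 15 kV, in a fume hood at roughly 25 °C and 40% humidity. Give 1, 30 and 150 mL/h ten minutes each, and don't quit over sputtering at 30. Make sure the pump keeps moving at 150, then dry, weigh and inspect the mats microscopically.

Wet or fused material calls for a recipe check and 100 mL/h, then slow feeding if necessary. If you get a steady jet, distinct bead-free fibers and about 80% recovery, schedule coating for as soon as your fast-spun batches dry.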